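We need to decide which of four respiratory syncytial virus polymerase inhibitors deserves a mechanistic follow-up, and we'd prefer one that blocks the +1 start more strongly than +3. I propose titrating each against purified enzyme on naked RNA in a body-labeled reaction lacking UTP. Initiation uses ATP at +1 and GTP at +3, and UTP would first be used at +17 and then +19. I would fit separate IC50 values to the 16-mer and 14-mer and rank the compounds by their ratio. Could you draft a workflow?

Establish what the 16-mer contains before ranking anything. Deprived of UTP, this polymerase puts some +3 RNA at the length expected for +1, potentially enough to explain the whole band. A compound that merely reduced that lengthening would look selective for +1.

First, test vehicle and each compound at doses spanning its curve with γ-32P GTP, which marks chains begun at +3. Use about 10 µCi per 50 µl, with 50 µM cold GTP, 1 mM each of ATP and CTP, and 2 µM template. Keep UTP and phosphatase out. Perform the body-labeled titrations in the same mixture, because GTP concentration could affect start choice. Add a complete reaction to reveal premature stops and inactive polymerase to reveal unrelated labeling.

Second, set the exposure from the body-label ratio. If the 16-mer has roughly a tenth as many molecules as the 14-mer, you must be able to see well below a tenth of the 14-mer's γ signal.

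Third, if the 16-mer is γ-labeled, try subtraction. Multiply the 16-mer to 14-mer γ ratio by the 14-mer's body signal. Multiply again by the ratio of labeled residues in the long and short +3 products, and take the result away from the 16-mer's body signal. The remainder estimates +1 RNA, but its accuracy is unproven.

The lengthening is probably read-through, with slippage still possible. If that matters for your follow-up, repeat the γ reaction with and without enough 3′-deoxy-UTP to extend most of the 14-mer by one nucleotide. Count each band with its extended form. A sharp fall in the long-to-short ratio favors read-through, whereas an unchanged ratio with both bands extended favors slippage.

Fit a +1 IC50 only where the 16-mer convincingly lacks γ label. Otherwise, give the +1 shares as upper bounds, make no selectivity claim, and choose your compound on its potency against the 14-mer.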